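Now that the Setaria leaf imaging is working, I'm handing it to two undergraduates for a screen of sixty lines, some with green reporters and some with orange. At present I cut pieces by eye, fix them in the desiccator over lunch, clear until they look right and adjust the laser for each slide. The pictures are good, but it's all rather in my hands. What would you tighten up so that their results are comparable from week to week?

Stop adjusting the laser for each slide first, because that makes brightness impossible to compare. Save one preset for green and one for orange, fixing power, gain, pinhole, objective, zoom and z step. Set them so that bright lines just avoid saturation, adding a second, more sensitive preset if dim lines need it. Compare brightness only within a colour and preset.

Then put the rest on a one page protocol:

- Sample the same leaf, position, plant stage and time of day, using a punch or cutting template and at least three plants per line.
- Time the fixation and record the vacuum, including any releases. Use your current conditions if you can pin them down, or start with 1.5 hours in fresh 4% formaldehyde, handled in the fume hood. Check each reporter once against live tissue, since underfixed proteins can fade during clearing. If one fades, try scraping the surface and fixing for three hours under cycled vacuum, which mClover3 needs in rice, though Setaria may differ.
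- Fix the clearing volume, changes and duration, choosing a time that suits your slowest samples and preserves both colours.
- Include wild type and one reference line of each colour in every batch, and repeat batches whose references drift beyond an agreed limit.
- Warm up the lasers and image a fluorescent reference slide each session.
- Code and randomise the lines across weeks and students, so that neither person handles just one colour.

Before starting, have both students process the same three lines without your help. Wherever their results differ from yours, the protocol needs another sentence or a photograph.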